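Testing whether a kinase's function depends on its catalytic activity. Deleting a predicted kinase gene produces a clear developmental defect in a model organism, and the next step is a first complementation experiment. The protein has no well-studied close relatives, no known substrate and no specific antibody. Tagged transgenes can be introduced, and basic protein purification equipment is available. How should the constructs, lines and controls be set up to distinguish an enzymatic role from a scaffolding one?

Put wild-type and kinase-dead versions into the null background in parallel. Make two separate candidate dead alleles, changing the catalytic loop aspartate to asparagine in one and the ATP-positioning β3 lysine to arginine or methionine in the other. The aspartate mutant usually preserves ATP binding, making it the better scaffolding test, while lysine mutants can retain activity or lose stability. Locate both residues with AlphaFold, which also helps flag a pseudokinase. If the core has unusual motifs or large inserts, add an activation-loop mutant, since a lysine mutant might then keep as much as half its activity, enough to rescue and mimic scaffolding.

Use the native promoter and identical tags, ideally as single copies at one site. Score at least three independent lines per construct blind, alongside the parental strain and empty-vector null. Compare protein levels and localisation through the tag, since overexpression can let a weak enzyme rescue. If wild type fails, move or remove the tag.

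Purify all the proteins identically and test autophosphorylation and phosphorylation of myelin basic protein or casein, starting with 100 µM ATP and 10 mM magnesium for 30 minutes. Call a mutant dead only if it measures close to a mock purification. If wild type is inactive, try manganese or protein immunoprecipitated from the organism.

Rescue by wild type alone, with the mutants properly expressed and localised, indicates an enzymatic role. Rescue by demonstrably inactive mutants supports scaffolding, and partial rescue suggests both. If the alleles disagree, suspect residual activity or altered conformation, and compare their activities and melting temperatures.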